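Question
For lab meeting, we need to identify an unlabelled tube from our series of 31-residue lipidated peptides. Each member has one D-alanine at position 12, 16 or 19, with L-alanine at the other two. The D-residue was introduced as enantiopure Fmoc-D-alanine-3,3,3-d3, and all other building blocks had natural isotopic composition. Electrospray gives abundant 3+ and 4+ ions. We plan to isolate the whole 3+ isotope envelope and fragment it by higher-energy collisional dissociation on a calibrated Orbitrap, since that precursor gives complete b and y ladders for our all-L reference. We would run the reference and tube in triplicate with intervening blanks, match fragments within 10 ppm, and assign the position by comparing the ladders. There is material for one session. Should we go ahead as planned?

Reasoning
At first sight this looks doubtful, because swapping L-alanine for D-alanine changes no fragment mass, and intensity differences would be hard to assign using only an all-L reference. But look at the building block. The D-alanine carries three deuteriums, so it is about 3.019 Da heavier than the other alanines. All three candidates have the same intact mass, but each fragment reveals whether it contains that residue.

Counting from the N-terminus, the shift should begin at b12, b16 or b19. From the other end, it should begin at y20, y16 or y13, respectively. Thus b12 to b15 are heavy only for position 12, b16 to b18 are heavy for 12 or 16, and neither group is heavy for 19. The y ions provide a complementary check.

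Could the label wander? Deuterium on amides exchanges with solvent and scrambles on collisional activation, but these atoms are bonded to a methyl carbon and should stay put through synthesis, electrospray and ordinary backbone cleavage. Even a little racemisation during coupling would leave the label at the same position.

Could natural isotopes imitate it? Three carbon-13 atoms add about 3.010 Da, only 0.009 Da less, which falls within 10 ppm for fragments of this size. That would matter if we matched isolated peaks. However, we are transmitting the whole envelope, so each fragment keeps its isotope pattern. An unlabelled fragment retains its strong light peaks, whereas a labelled one has the entire cluster displaced, which is plain beside the reference. The precursor itself moves by about one m/z unit, and isolating its whole envelope already covers that.

The D-residue might weaken particular cleavages, and the lipid might produce neutral losses. Yet the lipidated reference already gives complete ladders, and several cuts in both series distinguish each pair of candidates, so a missing ion would not sink us. Switching to 4+ would surrender that demonstrated coverage, and the blanks deal with carryover.

Yes, I would run the session as planned, and I am confident that the position of the three-dalton step will identify the tube.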